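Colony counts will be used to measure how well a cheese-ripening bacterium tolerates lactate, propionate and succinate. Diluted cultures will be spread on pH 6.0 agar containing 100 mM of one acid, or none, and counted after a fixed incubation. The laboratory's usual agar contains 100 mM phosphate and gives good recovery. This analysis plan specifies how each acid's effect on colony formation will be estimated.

Most people would keep the usual agar, match sodium across plates and take good acid-free recovery as proof that the buffer is inert. However, a buffer with no effect of its own can greatly increase an acid's inhibition or reverse a benefit. Using one concentration conceals this, so phosphate will be a factor in the design.

1. Pour every acid treatment, including no acid, with 0, 10, 50 and 100 mM added phosphate. Plate three independent cultures on all sixteen media, and retain uninoculated plates.

2. Bring each full recipe to pH 6.0. Take surface pH after sterilization and equilibration in the incubation atmosphere, then beside colonies at counting.

3. Work out ionic strength as I = ½Σcz², summing molar concentration times squared charge over all ions, counterions and titrant included. Find the charged fractions from base/acid = 10^(pH − pKa). Doubly charged ions count fourfold, so sodium-matched plates can still differ.

4. Leave out balancing salt, which could itself increase inhibition. Pour separate NaCl plates matching each acid's ionic strength. To explore an interaction, pour acid plates in which NaCl replaces phosphate at the same ionic strength.

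5. Divide each dilution-corrected count by that culture's acid-free count at the same phosphate level. A ratio that shifts with phosphate is the warning sign. Test it in a count model containing acid, phosphate and their interaction, allowing for culture and amount plated. Analyze ionic strength separately because the treatments largely fix it.

6. Take the main estimate from the lowest phosphate level keeping pH within 0.2–0.3 units, after confirming agreement with adjacent levels. Reduce fermentable sugar first if pH wanders. Where estimates differ, present them all with final pH, which may explain the difference.

The supporting evidence is sparse, comes from broth, and does not distinguish ionic, osmotic and phosphate-specific causes. No level will be presumed safe on agar until these plates support it.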